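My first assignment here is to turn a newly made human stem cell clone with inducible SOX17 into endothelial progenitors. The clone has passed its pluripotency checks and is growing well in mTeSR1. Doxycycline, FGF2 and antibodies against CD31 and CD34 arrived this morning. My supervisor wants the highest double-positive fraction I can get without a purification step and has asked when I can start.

I should allow time to change the maintenance medium first. Inducing straight from mTeSR1 could leave purity near 60%, even with more FGF2, whereas prior growth in albumin-free E8 can bring it to about 90%. I will passage the clone in E8 several times, starting with three, before adding doxycycline. That advantage has little testing across lines, so I will keep some cells in mTeSR1, induce both cultures identically and compare their CD31+CD34+ fractions on the same harvest day.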